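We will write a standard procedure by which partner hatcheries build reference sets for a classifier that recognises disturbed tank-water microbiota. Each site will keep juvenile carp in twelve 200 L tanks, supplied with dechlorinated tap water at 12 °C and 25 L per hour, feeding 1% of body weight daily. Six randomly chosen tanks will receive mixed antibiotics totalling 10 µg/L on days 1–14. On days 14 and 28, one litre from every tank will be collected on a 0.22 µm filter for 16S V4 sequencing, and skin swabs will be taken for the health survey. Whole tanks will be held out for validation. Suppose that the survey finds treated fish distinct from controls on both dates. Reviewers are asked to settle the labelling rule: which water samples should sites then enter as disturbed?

The tempting rule is to label all treated tanks as disturbed on both dates, since the fish differ on both. Randomisation supports attributing that difference to treatment, and holding out whole tanks prevents leakage between repeated samples. A litre on a 0.22 µm filter should collect enough bacteria from stocked tanks, and equal feeding gives no obvious confounder. But your classifier will see water, while the evidence comes from skin.

So what does the water supply do to that link? At 25 L per hour through 200 L, the mean residence time is eight hours. It continually brings in its own bacteria and flushes out the residents, and at 12 °C many will have little time to multiply. Skin communities stay attached and can carry a disturbance for weeks, whereas by day 28 the tank has had 42 volumes of replacement water since dosing ended. Dissolved antibiotic and the original suspended community should be long gone. Shedding from fish, faeces and wall biofilms could sustain a difference, but the swabs cannot tell you whether it is detectable against the incoming bacteria.

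Could you keep just day 14, then? It is the better candidate, but the same flushing operates during dosing, and 10 µg/L in total is below typical inhibitory concentrations for many bacteria. The water might respond, but you cannot assume it. Labelling ordinary water as disturbed risks teaching the classifier noise or tank quirks, and tank-level validation would not repair those labels.

I would have sites enter no sample as disturbed on the strength of dosing or swabs alone. For each site and date, treated samples should qualify as a group only if their water communities differ from concurrent controls in a prespecified test, using tanks as replicates and excluding the validation tanks from that decision. Otherwise, record them as exposed without demonstrated water disturbance and omit them from training. I am confident in that rule, though unsure whether either date will qualify.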